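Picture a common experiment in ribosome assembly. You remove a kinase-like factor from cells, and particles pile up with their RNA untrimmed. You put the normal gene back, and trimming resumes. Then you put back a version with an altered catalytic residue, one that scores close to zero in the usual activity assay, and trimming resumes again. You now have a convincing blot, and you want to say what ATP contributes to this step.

Claim only that repeated turnover appears unnecessary, and find out whether your mutant can split ATP once. The usual assays follow autophosphorylation or liberated phosphate. An enzyme that cleaves one ATP and never lets go of the pieces can fail both, yet one event may be all a particle needs.

Look, therefore, at what sits in the active site. If you have a good map, fit ATP and then ADP with a phosphorylated residue, and compare them. Otherwise, give the complex alpha-labelled ATP under single-turnover conditions and denature it before separating the nucleotides, so that bound ADP is counted.

To ask whether binding is enough, collect particles stalled before trimming. Incubate the wild-type and mutant versions for an hour with buffer, 1 mM ATP or 1 mM AMP-PNP, which resists hydrolysis. Divide mature RNA by mature plus precursor. An increase over buffer with AMP-PNP suggests that binding suffices, whereas no increase is ambiguous because analogues are imperfect.

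Finally, measure the factor on finished particles relative to a core protein. Your mutant may do its job and then be unable to leave.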